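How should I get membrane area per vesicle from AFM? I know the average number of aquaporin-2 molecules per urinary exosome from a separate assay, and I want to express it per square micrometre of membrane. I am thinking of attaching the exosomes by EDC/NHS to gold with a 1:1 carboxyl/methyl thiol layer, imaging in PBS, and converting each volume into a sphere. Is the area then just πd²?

Yes, πd² is the area of the equivalent sphere, but your choice of surface could change the answer about fourfold. Start with mica treated with poly-L-lysine and glutaraldehyde.

There are exosomes that attach in smaller numbers and measure lower on your proposed gold, and whose diameter from volume is around half what it is on that mica. The gold figure is also further from their size by electron microscopy or light scattering. Nobody has pinned down why, but converting to a sphere does not fix it. Half the diameter gives a quarter of the area, and so four times the apparent protein density.

Here is the procedure.

1. Put 100–200 µL of 0.01% (w/v) poly-L-lysine on freshly cleaved mica for 30 minutes, and rinse with pH 7.2 PBS.

2. Add 100–200 µL of 0.2% glutaraldehyde for 30 minutes, and rinse again.

3. Add 15 µL of exosomes for 30 minutes, rinse, and leave them under PBS.

4. Scan within a day. Tapping mode with a 0.12 N/m cantilever works.

5. Record each particle's height H and its width D at half height, corrected for tip broadening. Calculate d = (D²H)^(1/3). You still need this step on mica, where vesicles are about a third less tall than they are wide.

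6. Calculate πd² for each particle, average those areas, and divide your molecules per exosome by that average. Treat it as an estimate, since the coating has not been shown to leave membranes unaltered.

To find out whether gold is acceptable for your exosomes, load equal volumes of one stock on both supports, twice each with buffer blanks. Image them alike, compare coverage, heights and widths, and see which sizes fit electron microscopy of the stock. Unless gold fits at least as well, calculate your aquaporin density from the mica images.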